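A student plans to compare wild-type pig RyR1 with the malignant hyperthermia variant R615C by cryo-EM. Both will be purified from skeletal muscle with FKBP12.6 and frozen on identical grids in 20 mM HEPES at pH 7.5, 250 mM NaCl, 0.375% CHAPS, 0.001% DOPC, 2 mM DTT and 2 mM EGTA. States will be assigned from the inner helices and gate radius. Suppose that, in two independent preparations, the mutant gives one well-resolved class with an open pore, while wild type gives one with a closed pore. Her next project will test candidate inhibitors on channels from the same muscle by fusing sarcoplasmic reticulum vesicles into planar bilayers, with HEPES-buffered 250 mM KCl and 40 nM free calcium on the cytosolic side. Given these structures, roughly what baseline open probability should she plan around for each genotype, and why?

An open pore in 2 mM EGTA seems to suggest that R615C needs no calcium to open, which would put its open probability near one and that of wild type near zero. However, a cryo-EM class shows the shape of the particles that survived purification, freezing and sorting. Open probability is the fraction of time that a channel in a membrane conducts. To get from one to the other, we must ask why those particles were open.

Contaminating calcium is an unlikely cause with so much EGTA, and DTT argues against oxidation. Two independent preparations make an accident unlikely too. But both preparations replaced the membrane with CHAPS and a trace of lipid, and both exposed the protein to the surfaces of a thin film. If the mutation weakens the closed state, these conditions could tip the mutant open while leaving wild type shut. Matching the buffers therefore supports a real difference between the proteins without telling us its size in a bilayer.

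The pigs provide a useful check. Resting muscle contains roughly 100 nM free calcium, and channels that stayed open there would drain the calcium store and cause sustained contracture. Yet these animals live fairly normally until stress or an anaesthetic triggers a crisis. The bilayer solution does lack the magnesium that restrains RyR1 in muscle, but it also lacks activating ATP, and 40 nM calcium is far below the micromolar range that opens the channel.

The recording could mislead her as well. Sarcoplasmic reticulum vesicles carry potassium and chloride channels, so a busy trace in KCl could appear to confirm an open mutant while RyR1 is actually shut. A silent trace, meanwhile, could mean a closed RyR1, an inhibited one or none at all.

She should plan around an open probability near zero for both genotypes, roughly 0.01 or less, with the mutant perhaps somewhat higher than wild type. We can be fairly confident that both will be mostly closed, though much less sure of their ratio. Because that leaves almost nothing to inhibit, she should establish activity at about 10 µM cytosolic calcium before adding compounds, and replace KCl with caesium methanesulfonate to suppress the other currents.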